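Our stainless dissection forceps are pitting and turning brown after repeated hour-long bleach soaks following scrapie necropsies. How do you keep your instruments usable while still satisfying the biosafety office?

Bleach is the cause, because chloride attacks the protective film on stainless steel. I'd ask your biosafety office to approve sodium hydroxide instead, which is much kinder to stainless and appears in WHO and BMBL prion guidance.

- Keep forceps moist until treatment and wipe off tissue, since dried material is harder to inactivate.
- Soak them in fresh 1 M NaOH for an hour in a lidded polypropylene container.
- Rinse, transfer to water and autoclave for an hour at 121 °C in a gravity cycle, or 134 °C if your office specifies it. Treat the rinses as prion waste.
- Clean, rinse with deionised water and dry promptly.

Wear eye protection and keep aluminium out of the hydroxide. Test one pair first, since cheaper steel can darken and carbide inserts can suffer.

If bleach remains mandatory, keep to the required strength and time, usually 20,000 ppm available chlorine for an hour, then rinse thoroughly straight away, especially before autoclaving. Titanium forceps tolerate bleach much better, though they are a poorer match for hot hydroxide. For rough work, disposables sent for incineration are often cheapest.

Retire the pitted pairs as prion waste, because pits shelter tissue. Offering to keep a dedicated scrapie set, with a short written procedure citing the guidance, should make approval easier.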